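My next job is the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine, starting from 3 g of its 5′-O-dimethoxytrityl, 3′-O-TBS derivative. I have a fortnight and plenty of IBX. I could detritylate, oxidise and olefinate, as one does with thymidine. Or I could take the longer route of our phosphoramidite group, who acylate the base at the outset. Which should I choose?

The short route exposes two potential partners within one molecule. Whether such partners meet depends on conformation, so success with a cousin proves little. With TBDPS at 3′, this nucleoside gives mainly a polar dead end, possibly because fluorine shapes the sugar so that uracil attacks the aldehyde. Changing the silyl group leaves all of those in place. I have no evidence for TBS, but I'd probably lose the batch too.

I'll take the longer route and benzoylate N3 before detritylating, with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine. That gives 50–55% over oxidation and olefination in the TBDPS series, and a 100 mg pilot should show whether mine follows. TBS is more acid-sensitive, so I'll watch the detritylation closely, and confirm by NMR that silyl and benzoyl both remain before oxidising.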